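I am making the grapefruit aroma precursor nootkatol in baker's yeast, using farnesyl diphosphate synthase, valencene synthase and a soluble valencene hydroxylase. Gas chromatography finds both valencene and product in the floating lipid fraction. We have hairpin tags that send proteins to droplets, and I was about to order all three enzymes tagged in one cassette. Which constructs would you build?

Start by tagging only the hydroxylase, because valencene is your most hydrophobic substrate. Three fusions may compete for droplet surface and make much less than one. Build inward and cytosol-facing versions, plus a separate strain with only farnesyl diphosphate synthase anchored, facing the cytosol. Confirm their placement and measure all three against the untagged parent. Afterward, combine only fusions that helped. Experience with co-anchoring differs among labs, and sometimes it costs nothing, so test any combination beside your top single fusion and keep whichever makes more.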